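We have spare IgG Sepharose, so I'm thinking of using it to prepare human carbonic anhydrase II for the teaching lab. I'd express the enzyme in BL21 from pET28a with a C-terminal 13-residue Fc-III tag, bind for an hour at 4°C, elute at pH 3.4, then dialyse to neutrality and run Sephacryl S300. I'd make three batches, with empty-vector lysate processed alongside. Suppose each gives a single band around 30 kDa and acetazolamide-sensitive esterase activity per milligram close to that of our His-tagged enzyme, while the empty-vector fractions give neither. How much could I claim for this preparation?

You could claim a reproducible way of making active human carbonic anhydrase II that is pure at the level your gel can detect and has about the same specific esterase activity as your His-tagged enzyme. That is ample for a teaching lab.

My first thought was that the peptide might upset folding or get in the way of the active site. But if it did so to any important degree, activity per milligram would fall, and you would have measured it as close to the reference in three batches. The same comparison shows that the pH 3.4 elution has left no substantial lasting damage in the material you recover. Inhibition by acetazolamide ties the ester hydrolysis to the carbonic anhydrase active site, and the blank empty-vector fractions argue against a host enzyme or something shed from the resin accounting for it. The band is also the right size, since the tag adds only about 1.5 kDa.

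I'd go ahead and use the spare resin, with the tag left on.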